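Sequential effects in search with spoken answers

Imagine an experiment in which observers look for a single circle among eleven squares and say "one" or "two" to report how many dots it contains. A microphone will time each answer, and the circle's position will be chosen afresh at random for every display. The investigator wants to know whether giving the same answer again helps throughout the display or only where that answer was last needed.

Most people would begin by pairing each trial with the one before and, on finding no advantage after the target moves, conclude that priming is local. In sparse colour pop-out with frequent position repeats, this reasoning fails. The preceding response saves tens of milliseconds at an unchanged position and next to nothing at a new one, but more remote responses confer some advantage at new positions too. If this arises from remembered positions becoming vaguer with age, a spoken shape task might well share it. The following procedure lets the investigator find out.

1. Decide on the smallest benefit that would matter. Preserve the original trial order, so that exclusions do not alter the lags.

2. For each lag k from 1 to 8, select trials whose target position differs from that k trials earlier. For each observer, subtract the mean time when the two answers match from the mean time when they differ.

3. Form group confidence intervals for lag one and for lags 2 to 8 together. If both upper limits lie below the chosen benefit, retain a position-specific model. If either does not, withhold that claim and continue.

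4. Build an evidence-accumulation model with a starting offset at each position. After every trial, multiply all offsets by a fitted retention factor between 0 and 1. Then add a step towards the answer given, scaled by a spatial weight.

5. Fit three weightings: 1 everywhere; 1 at the target and 0 elsewhere; and a gradient such as exp(−d/s), where d is distance from the target and s is fitted. Treat all other priming identically, and calculate AIC = 2p − 2 ln L, for p parameters and maximised likelihood L.

6. Plot observed and predicted benefits against lag, separating former target, distractor and any empty locations. Look for excess predicted transfer at lag one and a shortfall later.

For the spoken task, the investigator should let both intervals decide whether a local model stands and, if it does not, adopt the weighting with the lowest AIC.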